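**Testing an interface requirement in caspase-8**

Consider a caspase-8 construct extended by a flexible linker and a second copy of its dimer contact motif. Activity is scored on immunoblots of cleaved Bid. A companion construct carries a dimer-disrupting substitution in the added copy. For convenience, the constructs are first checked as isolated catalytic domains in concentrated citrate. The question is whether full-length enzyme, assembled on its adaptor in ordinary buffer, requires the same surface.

A hasty report would declare the companion inert after the citrate check, then dismiss any shared inhibition on the adaptor as a fusion artifact. Both judgments could be wrong. The substitution normally impairs two partners, but here a weakened motif sits at high local concentration against an unaltered interface and can still abolish activity. Moreover, a form or scaffold that promotes dimerization may promote tail binding as well.

1. Prepare a scrambled motif of identical composition, with its contact residues out of register, on the same linker. Give this control priority over the point mutant.
2. Assay unfused, native-tail and scrambled-tail proteins at equal concentrations, using full-length enzyme, the adaptor and the final buffer.
3. Accept specificity when the native tail inhibits and the scramble behaves like unfused enzyme. Inhibition by the point mutant then suggests residual binding.
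4. If the scramble inhibits, examine a second scramble and a linker-only fusion.

Support comes from one related enzyme, in which residual binding was inferred. Validate the control again after any change in conditions.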